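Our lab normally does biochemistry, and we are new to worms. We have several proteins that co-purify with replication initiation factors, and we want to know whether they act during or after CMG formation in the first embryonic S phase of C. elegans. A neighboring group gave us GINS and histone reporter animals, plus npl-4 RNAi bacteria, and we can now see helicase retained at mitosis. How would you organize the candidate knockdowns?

Depleting an activator can erase that mitotic signal just as depleting an assembly factor does, so scoring it would overcall assembly factors. How often this happens is unknown. You can separate the two just after meiosis II, when replication begins on condensed chromosomes. Without unwinding they stay condensed longer, and you can see whether GINS has been recruited.

1. Leave out the npl-4 bacteria and knock down candidates singly. Include untreated animals, cdc-45 RNAi to show defective assembly, and mcm-10 deletion animals to show delayed activation.

2. Practice catching embryos early, as everything depends on this. Follow the female pronucleus, beside the polar body, from meiosis II exit through decondensation. Do not wait for migration.

3. Record how long condensation lasts and how bright chromosomal GINS is relative to nucleoplasm. Calibrate both against your controls.

4. Classify the delayed embryos. GINS absence indicates an assembly defect when licensing and nuclear GINS are intact. GINS persistence suggests an activation defect, which you should support by detecting bound CDC-45.

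5. Pursue negatives. For weak knockdown, add GFP to the endogenous candidate, target GFP by RNAi and verify its loss. Use mCherry reporters, remembering that this tag may compromise CDC-45. Repeat in the viable mcm-10 deletion, where removing a partly redundant activator should extend the delay while CMG builds up. Watch the two-cell stage, because only the faster AB cell may missegregate.

6. Corroborate activators. Early EdU labeling should fall, though it also falls with assembly defects. Under a strong block, TIM-1 should not accumulate and RPA foci should be rare, unlike at forks stalled by rnr-1 RNAi. Test whether the candidate needs CDC-45 or GINS to bind chromatin, slowing activation to reveal fleeting binding. Known activators need CMG, whereas DNSN-1 binds without CDC-45.

This design requires replication to start on condensed chromosomes, and it cannot expose a second, activating function in a protein essential for assembly.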